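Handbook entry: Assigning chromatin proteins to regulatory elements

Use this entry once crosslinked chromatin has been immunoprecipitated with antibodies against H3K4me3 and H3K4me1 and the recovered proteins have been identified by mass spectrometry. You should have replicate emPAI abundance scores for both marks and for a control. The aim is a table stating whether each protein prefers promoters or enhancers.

Ordinarily, higher H3K4me3 recovery means promoter and higher H3K4me1 means enhancer. However, pulldowns reflect all the chromatin a protein occupies, and Polycomb spreads around repressed promoters where both marks are similarly low.

1. Flag every PRC1 and PRC2 subunit as unreliable by identity, because replicates repeat the same bias.
2. Record H3K4me3/H3K4me1 ratios, because labels hide the expected near ties.
3. Read PRC2 enhancer calls as possible repressed-promoter binding, because PRC2 tips slightly toward H3K4me1.
4. Check against ChIP-seq, because the evidence comes from one mouse stem cell line.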